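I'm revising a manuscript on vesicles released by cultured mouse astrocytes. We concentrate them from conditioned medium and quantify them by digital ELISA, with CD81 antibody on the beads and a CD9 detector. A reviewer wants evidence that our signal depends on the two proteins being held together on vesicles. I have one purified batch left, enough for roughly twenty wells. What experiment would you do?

Sonicate part of that batch for a full 20 minutes or so, chilled and with no detergent added. The aim is to break membranes so thoroughly that CD81 and CD9 seldom remain on the same piece.

Avoid spending your material on a Tween-20 control. Gentle lysis probably leaves more double-positive particles than you started with, and you could end up sending the reviewer a signal that has doubled or nearly tripled.

Allocate ten wells to equal-input duplicates taken after 0, 5, 10, 20 and 30 minutes of sonication, and add buffer blanks. The series matters because support for this approach is thin and comes from plasma vesicles, and your sonicator may need a different time. From average enzymes per bead, plot (sonicated − blank)/(unsonicated − blank). Your control is the first point where the curve flattens near zero.

Use the remaining wells for CD81-only and CD9-only assays before and after treatment. If the paired signal collapses while each protein stays detectable, you can argue that you separated the markers without destroying their epitopes.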